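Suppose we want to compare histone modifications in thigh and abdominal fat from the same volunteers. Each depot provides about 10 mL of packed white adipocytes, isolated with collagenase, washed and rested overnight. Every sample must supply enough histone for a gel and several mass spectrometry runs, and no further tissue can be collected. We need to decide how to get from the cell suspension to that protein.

The natural first move is to purify nuclei and then extract them. To see whether that helps, write the yield as a product:

Yield = starting histone × fraction surviving nuclear isolation × fraction recovered by extraction.

With adipocytes, the middle factor can be a half or less, and it changes between samples. Omitting the isolation sets it to one.

Now consider what the isolation would remove. Fat occupies over 95% of each cell, leaving under 0.5 mL of everything else in our sample. There is therefore probably little cytoplasmic protein, and most nonbasic protein is insoluble in acid. The fat itself separates by flotation. We should consequently acidify whole cells, and the steps follow from that.

1. Histones dissolve in acid, so drain the cells, add 0.33 M H₂SO₄ and immediately apply five Dounce strokes. One packed-cell volume is a provisional amount.
2. Oil does not dilute acid, so calculate the final molarity as 0.33 × A / (A + W), where A is acid volume and W is residual water. With A = 10 mL and W = 1 mL, it is 0.30 M.
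3. Oil floats, so remove it after 10 minutes at 250 × g.
4. Extraction may still be incomplete, so recombine pellet and aqueous phase in a new tube and rotate gently for 2 hours at 4°C.
5. Insoluble matter must go, so spin for 60 minutes at 100,000 × g and 4°C, testing any gentler substitute first.
6. The supernatant is dilute, so precipitate it with 25% trichloroacetic acid.

Anticipate something near 0.1 mg of protein, with an apparent histone content of about two thirds. Higher purity requires chromatography.

This argument has limited experimental backing, and a better nuclear preparation might lose less. Test recovery, and choose A, by immunoblotting whole cells and extract from equal numbers of cells. The extract-to-cell signal ratio should approach one for H3 and may be somewhat lower for H2B.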